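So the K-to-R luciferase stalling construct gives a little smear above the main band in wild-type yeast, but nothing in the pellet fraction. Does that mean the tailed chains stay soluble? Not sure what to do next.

Not yet. The chains you can see may well be soluble, since tailing doesn't guarantee aggregation, but you haven't shown that the smear is CAT tails, and with a weak signal a small insoluble fraction would be undetectable.

My first suspicion is that there's too little protein to aggregate. Replacing all of luciferase's lysines is likely to impair folding, and it may be cleared without Ltn1. Compare stop-codon versions of the mutant and normal luciferase by blotting for a shared tag. If the mutant is much weaker, change the carrier. I'd use an HA-tagged K-to-R Protein A ZZ domain followed in frame by a hammerhead ribozyme, which gives visible aggregates in wild type. ZZ stays abundant without its lysines, whereas GFP doesn't. Keep ZZ and the ribozyme together, as the type of stall may matter too. Also check the tag and linker for lysines, which could still let Ltn1 act.

Alongside that, run the stalling construct in wild type, rqc2Δ and ltn1Δ. CAT tails should collapse into the main band without Rqc2, while a much stronger signal in ltn1Δ means the construct isn't escaping Ltn1. If the smear survives in rqc2Δ, consider ubiquitylation, which you can test by treating with the deubiquitylase USP2.

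The other possibility is that you're losing the aggregates. Clear the lysate at only about 500 g, then spin at 16,000 to 20,000 g for 20 minutes, or 100,000 g for smaller species. Dissolve the pellet in SDS buffer with 8 M urea, and load total, supernatant and pellet, including a tenfold concentrated pellet lane. Transfer the stacking gel too, since SDS-resistant material sticks there. An ordinary stalling reporter in ltn1Δ makes a good positive control.

If that control pellets, your smear depends on Rqc2, and the supernatant accounts for the total, you can call the chains mostly soluble at this expression level. Short tails often are. Proteasome inhibition plus immunoprecipitation may reveal scarce aggregates, though it disturbs proteostasis. If you need aggregates but not a wild-type background, I'd switch to a well-folded GFP stalling reporter in ltn1Δ, overexpressing Rqc2 if necessary.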